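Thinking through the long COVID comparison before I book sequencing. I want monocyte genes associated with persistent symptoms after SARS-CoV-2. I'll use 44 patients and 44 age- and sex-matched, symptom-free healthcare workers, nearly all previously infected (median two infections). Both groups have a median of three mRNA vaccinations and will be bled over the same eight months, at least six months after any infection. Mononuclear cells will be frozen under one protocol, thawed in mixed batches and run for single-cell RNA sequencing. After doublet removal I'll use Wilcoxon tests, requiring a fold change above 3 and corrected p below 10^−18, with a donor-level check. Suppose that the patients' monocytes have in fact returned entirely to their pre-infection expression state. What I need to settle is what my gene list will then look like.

What my test responds to is a difference in transcript counts between two sets of monocytes. If the patients are back at their own baseline, any hit has to come from the controls, from pre-existing differences or from the analysis.

Could the controls still carry marks of their infections, making recovered patients look abnormal? Infection can leave lasting changes in myeloid progenitors, so I can't dismiss this just because circulating monocytes last only days. But I'd need a greater than threefold average shift in symptom-free people at least six months after infection, and one absent from the patients. Residual changes in unstimulated cells should be much smaller. Vaccination and sampling season are comparable too, and shared freezing and mixed thaw batches leave little room for a handling effect that large.

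I'm more wary of the p-value. A cell-level Wilcoxon test treats thousands of cells as independent when I have only 88 people, so small donor differences can pass even 10^−18. The fold-change requirement is my real protection. For a broadly expressed gene with a between-donor coefficient of variation of roughly 50%, the difference between two means of 44 has a standard error of about 10%, nowhere near threefold. The exceptions would be nearly silent genes, genotype-dependent transcripts or interferon genes driven very high in someone with an unnoticed cold. Those could produce a stray hit, especially if that donor contributes many cells, but the donor-level check should expose it.

So I expect my list to be empty or nearly so, with any few initial hits unlikely to survive testing of per-donor summed counts. Previously infected, symptom-free controls suit this question, and I'd book the sequencing. I'd report an empty list as showing no large monocyte expression differences, since these thresholds would also miss subtler persistent changes.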